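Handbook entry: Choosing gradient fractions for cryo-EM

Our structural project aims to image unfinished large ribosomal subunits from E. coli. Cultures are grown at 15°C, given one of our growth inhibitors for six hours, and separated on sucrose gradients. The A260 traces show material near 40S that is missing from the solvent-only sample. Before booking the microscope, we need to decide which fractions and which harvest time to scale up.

The usual choice is to pool the extra peak, but its position cannot tell you whether you will be imaging precursors or debris. Even vancomycin, which targets the cell wall, can give a ~40S particle after about one doubling at 15°C. Lysis is an unconfirmed explanation, and the evidence is limited, so check your own conditions first.

1. Measure minimum inhibitory concentrations (MICs) and doubling time at 15°C, since these set dose and timing.
2. Run solvent, vancomycin and chloramphenicol beside the compound at every harvest. Vancomycin may develop its own peak, and chloramphenicol reveals particles caused by inhibited translation.
3. Add [14C]-uridine with each treatment. Record counts and A260 at about 1%, 15% and 100% of a doubling. Timing matters most, because blocked assembly can show within minutes, whereas an exclusively late peak may be damage.
4. Follow turbidity and RNA release. If cells lyse or vancomycin produces a peak, compare earlier harvests.
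5. Determine immature/total for each rRNA by 5′ primer extension. Use matching solvent fractions, because normal free 30S contains much unprocessed 16S. Assign peaks to subunits from absolute 16S and 23S amounts.
6. Quantify proteins by mass spectrometry against 15N-labeled ribosomes. Look for assembly factors such as DeaD and RbfA, since degradation can also remove late-binding proteins.
7. Wash out the compound and chase with a 1000-fold excess of unlabeled uridine, allowing three hours. Productive precursors pass their label into mature particles. Chase the solvent culture too, because leftover label can enter ribosomes for about half an hour.
8. Before calling the inhibition direct, verify that bulk translation, cell-free translation and ribosomal protein synthesis persist above the MIC, since protein shortage can also stall assembly.

Scale up an unlabeled preparation at the earliest workable harvest whose particles have precursor composition and can mature.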